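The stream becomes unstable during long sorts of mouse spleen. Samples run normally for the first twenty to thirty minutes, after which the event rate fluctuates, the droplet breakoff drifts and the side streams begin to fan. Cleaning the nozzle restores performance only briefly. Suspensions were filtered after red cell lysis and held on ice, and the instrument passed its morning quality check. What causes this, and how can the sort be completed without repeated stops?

The likeliest cause is that the sample reaggregates while it waits. Dying splenocytes release DNA, which forms sticky clumps after filtration and gradually fouls the nozzle. Cleaning helps only briefly because the same suspension goes back on.

For the next sort:

- Treat the cells after lysis with DNase I at about 100 µg/mL for 15 minutes at room temperature, in HBSS containing calcium and magnesium. Sort in buffer with 1% BSA, 25 mM HEPES, 25 to 50 µg/mL DNase and 1 to 5 mM magnesium chloride. Omit EDTA, which inhibits the enzyme.
- Keep the sample on ice in aliquots lasting 15 to 20 minutes, and pass each through a 35 to 40 µm mesh immediately before loading.
- Run at about 10 to 20 million cells per mL, chilled and gently agitated, with a low flow rate.
- Limit cell death by keeping lysis to 1 to 2 minutes and resuspending pellets gently.

If the stream falters again, clean the nozzle, backflush the sample line and run beads for 30 minutes. Stable beads implicate the sample. If beads also drift, look for air in the sheath filter, a leaking tank or nozzle seal, or sheath temperature changes, all of which a short morning check can miss. Purge the filter, reseat the seals and let the sheath reach room temperature overnight. After any clog, dry the deflection plates with the voltage off and recheck the drop delay.

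If fouling persists, move from a 70 µm nozzle to 85 or 100 µm and accept the lower event rate. For rare targets, magnetic enrichment beforehand is often the best fallback, since it can shorten the sort severalfold.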